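Photolabelling is meant to reveal where a drug binds, using an analogue that attaches permanently under light. A site is conventionally believed only if excess drug prevents attachment. With weak, greasy drugs, real sites can fail that test, possibly because both molecules fit together.

Antibodies against a kinase's target motif are used to locate phosphorylation sites. They also recognise partial matches, so anyone listing only perfect matches overlooks contributors to the band. Both practices turn a description of the clearest cases into a condition for all, and the inventory comes up short.

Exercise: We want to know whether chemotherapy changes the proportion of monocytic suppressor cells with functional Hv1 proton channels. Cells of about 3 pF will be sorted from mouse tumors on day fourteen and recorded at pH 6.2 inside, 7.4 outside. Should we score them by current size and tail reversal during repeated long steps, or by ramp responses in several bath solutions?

Solution: The first option makes large, cleanly reversing currents the condition for being counted, like full protection or a perfect motif. These cells often yield under 100 pA, and leak pulls the reversal of their tiny tails toward zero. They also appear to withstand repeated long steps poorly. The positive proportion would be understated, and a treatment that merely reduced current could seem to abolish it in many cells.

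Choose ramps, since weak cells need a better measurement as well as a looser rule. Hold at −80 mV and sweep from −60 to +150 mV over two seconds, every 10–15 seconds. Subtract each sweep's linear leak, fitted between −60 and −30 mV, and read near +145 mV. Score a stable cell as positive when current clearly exceeds subtraction error, shrinks reversibly in acidic bath, and finally falls by roughly 75% in the Hv1 inhibitor ClGBI at 200 µM.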